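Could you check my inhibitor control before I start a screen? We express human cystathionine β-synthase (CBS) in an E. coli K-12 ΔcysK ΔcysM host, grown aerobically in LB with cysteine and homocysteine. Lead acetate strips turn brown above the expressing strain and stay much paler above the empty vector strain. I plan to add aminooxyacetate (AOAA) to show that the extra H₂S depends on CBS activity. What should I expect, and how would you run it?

Go ahead with AOAA as your inhibitor control, and expect paler strips.

That prediction needs rethinking when cells contain the cysteine synthases CysK or CysM. These CBS relatives consume sulfide and share the pyridoxal phosphate cofactor that AOAA attacks, so the drug can raise H₂S while another enzyme keeps making it. Your host lacks both genes, which removes that sink. You have also supplied a true CBS, and your vector comparison ties it to production.

Grow the expressing and empty vector strains in replicate, each with and without AOAA. Start at 50 μM and titrate upward, holding substrates and induction constant. Suspend 2% lead acetate strips above the cultures for about 20 hours, shortening the exposure if untreated strips saturate. Quantify sulfide with methylene blue and normalize to cell density, so that poor growth does not pass for inhibition.

Subtract the vector signal at each dose, because higher doses may also inhibit the host's sulfide-producing enzymes. Read a dose-dependent fall in the remainder as inhibition of CBS.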